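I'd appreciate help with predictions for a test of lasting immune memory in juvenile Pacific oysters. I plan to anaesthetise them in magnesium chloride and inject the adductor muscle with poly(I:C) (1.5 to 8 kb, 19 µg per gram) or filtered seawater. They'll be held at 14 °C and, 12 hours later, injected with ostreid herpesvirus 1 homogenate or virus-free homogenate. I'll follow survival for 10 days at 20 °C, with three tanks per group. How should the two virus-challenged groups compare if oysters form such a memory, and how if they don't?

Twelve hours after injection, the initial antiviral response to poly(I:C) will still be under way, and the poly(I:C) itself is probably still present. Protection then requires no memory. Testing memory needs a challenge weeks to months later, with evidence that the poly(I:C) has cleared, since any that lingers could keep stimulating the oysters. Ideally, also check that antiviral gene expression has returned to baseline and responds faster or more strongly on challenge.

As planned, the poly(I:C) group should survive markedly better than the seawater group whether or not oysters form lasting memory, so this comparison cannot distinguish the two possibilities.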